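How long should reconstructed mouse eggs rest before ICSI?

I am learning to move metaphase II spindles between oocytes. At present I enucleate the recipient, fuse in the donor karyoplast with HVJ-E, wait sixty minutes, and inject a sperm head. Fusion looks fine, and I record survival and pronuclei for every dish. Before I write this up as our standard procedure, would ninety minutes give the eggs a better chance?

What stands out is that your eggs spend an hour after fusion with no sperm inside. Aspiration and fusion can activate them, probably by admitting calcium, and HVJ-E does not rule this out. Some spindles may reach anaphase before you inject, and ninety minutes would give them longer to do so. Simply dropping the rest is not ideal either, since a newly fused, drug-treated membrane may tolerate injection badly.

Put the sperm in first, then exchange spindles at once. Take only as many eggs as you can process continuously.

1. Inject each intact recipient well clear of its spindle.
2. Transfer it immediately to cytochalasin B at about 2.5 µM (1.2 µg/mL) for 5–10 minutes.
3. Withdraw its spindle using a pipette of 15 µm inner diameter.
4. Take up the donor spindle in a 12 µm pipette. To limit mitochondrial carryover, move it to a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium. Push out the cytoplasm on each side in turn and swing it off without breaking the membrane.
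5. Promptly give half the karyoplast 40–60 seconds in HVJ-E, insert it under the zona, and press it to the egg for 3–5 minutes.
6. After fusion, wash thoroughly and culture. Lingering cytochalasin can stop the second polar body from emerging.

Divide the zygotes having two pronuclei and a second polar body by the number of eggs reconstructed. This rate can approach that of ICSI-only controls.

The advice rests on one group's mouse work, and other groups report mixed outcomes, so test it. Compare the two orders within sessions, using about 80 eggs of matched age for each. Also stain a subset for tubulin and DNA, including some at the end of your current rest, where anaphase would indicate activation without sperm. Do not introduce a break between injection and exchange, as that is untested.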